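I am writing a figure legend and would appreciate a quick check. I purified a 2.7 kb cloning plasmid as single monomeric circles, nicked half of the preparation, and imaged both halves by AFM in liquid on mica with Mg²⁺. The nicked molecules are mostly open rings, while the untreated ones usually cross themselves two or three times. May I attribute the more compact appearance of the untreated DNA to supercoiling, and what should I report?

Yes, that reading is sound. Nicked DNA can look more clustered when it belongs to a small right-handed catenane, where linking promotes a positive loop that negative supercoiling opposes. Your molecules are single circles, so no partner ring induces that loop. Count self-crossings per molecule in both samples using the same criteria, plot the distributions, and attribute the excess in the untreated sample to supercoiling. Describe the counts as crossings after deposition, since Mg²⁺-treated mica preserves only a minority of those present in solution.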